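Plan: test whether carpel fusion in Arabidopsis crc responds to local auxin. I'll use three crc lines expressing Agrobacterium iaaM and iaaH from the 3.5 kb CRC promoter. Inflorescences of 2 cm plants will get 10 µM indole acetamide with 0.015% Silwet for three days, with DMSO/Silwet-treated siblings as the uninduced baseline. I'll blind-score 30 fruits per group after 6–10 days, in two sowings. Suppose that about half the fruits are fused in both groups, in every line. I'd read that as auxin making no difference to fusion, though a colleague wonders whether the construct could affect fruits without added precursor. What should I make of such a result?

The obvious reading is that adding precursor raised auxin in the carpels, fusion stayed the same, and so auxin has no effect on fusion. Three lines, blind scoring and two sowings would make the lack of a difference credible. The reading depends, though, on the DMSO siblings really being uninduced.

My colleague's question goes to exactly that point. IaaM converts tryptophan to indole acetamide, and IaaH converts indole acetamide to the auxin IAA. A plant with iaaH alone would depend largely on supplied precursor, but these lines carry both enzymes and have their own tryptophan. They should therefore make extra auxin wherever the CRC promoter is active, from early carpel development onward, whether treated or not. If that already gives as much response as the tissue can manage, more precursor will add nothing.

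The fusion frequency points the same way. Strong crc mutants usually have carpels that remain unfused at the apex, so half the fruits being fused in the supposed baseline could already be substantial rescue. I can't establish that from these groups, because fusion varies with allele and growing conditions and every plant scored carries the construct. Replication doesn't help, since all three lines share the same complete pathway.

I need non-transgenic crc plants grown alongside, with and without indole acetamide, and scored blind in the same way. If they show much less fusion than the mock-treated transgenics, that supports rescue by local auxin production. For a properly inducible test, I should use CRC-driven iaaH alone, with an auxin reporter to confirm that treatment raises signalling in the gynoecium.

The colleague's concern holds. Equal fusion would show only that extra precursor added no detectable benefit, and auxin may well be promoting fusion in both groups.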